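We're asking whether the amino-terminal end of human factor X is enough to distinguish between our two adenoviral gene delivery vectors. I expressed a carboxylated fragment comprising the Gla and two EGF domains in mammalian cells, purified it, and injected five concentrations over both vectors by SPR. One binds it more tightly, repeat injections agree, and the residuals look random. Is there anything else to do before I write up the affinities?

You can go ahead. I would hesitate over full-length protein purified from plasma, where contaminating active factor Xa can skew results for particular adenovirus types and should be blocked with GGACK before dialysis. Your fragment was expressed without the protease domain, so it cannot give rise to Xa activity, and that treatment is unnecessary.

Finish the ordinary analysis by fitting the reference- and blank-corrected curves globally to a 1:1 model and dividing koff by kon. Present the resulting dissociation constants as the fragment's affinities, along with your buffer's calcium concentration.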